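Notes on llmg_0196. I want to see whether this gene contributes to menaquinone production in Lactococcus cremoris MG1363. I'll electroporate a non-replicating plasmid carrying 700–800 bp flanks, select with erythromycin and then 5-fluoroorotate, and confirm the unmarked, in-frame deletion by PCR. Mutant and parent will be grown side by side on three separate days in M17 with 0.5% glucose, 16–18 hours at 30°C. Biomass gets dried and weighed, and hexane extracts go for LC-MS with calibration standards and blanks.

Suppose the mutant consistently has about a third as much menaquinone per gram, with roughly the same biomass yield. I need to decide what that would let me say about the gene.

I could say that llmg_0196 contributes to menaquinone production and is needed for normal levels under these conditions, but is not essential for making it. Deletion lowers the content by about two thirds.

Could the drop just reflect poorer growth? Biomass yields are similar, values are normalised to dry weight, and the difference repeats in side-by-side cultures on three days, so that is unlikely. The unmarked, in-frame deletion also makes disruption of downstream genes unlikely, and complementation would be the routine confirmation.

The remaining third means that some synthesis proceeds without this gene. The result does not identify which step it affects, or whether it acts directly in the pathway.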